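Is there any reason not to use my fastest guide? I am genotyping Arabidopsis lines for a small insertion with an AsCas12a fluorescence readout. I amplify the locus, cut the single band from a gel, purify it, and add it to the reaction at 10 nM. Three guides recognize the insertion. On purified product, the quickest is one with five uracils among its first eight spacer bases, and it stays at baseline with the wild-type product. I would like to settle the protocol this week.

Go ahead with your fastest guide.

Those uracils would deserve attention if the enzyme had to find its target among abundant unrelated double-stranded DNA, as it would in an unamplified leaf extract. There it is delayed at decoys, which are sites carrying both a PAM and a match to the seed, the first eight spacer bases. Guides can be slowed by severalfold different amounts even with equally frequent decoys. Purine-rich, low-GC seeds tend to cope best, while pyrimidine-rich seeds, especially uracil-rich ones, tend to cope worst. In that setting, counting decoys or timing guides in buffer could mislead you.

You, however, are adding a gel-purified band. Practically all the double-stranded DNA in the well is the locus you amplified, so there is no large pool of decoys to search through. Your comparison on purified product already represents your real samples, and the ordinary validation is enough.

1. Prepare products from a known insertion line and a known wild type, using your routine purification and the same 10 nM input. Include a heterozygote if you expect them.
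2. Run them in triplicate alongside a no-target control, holding enzyme, guide, reporter and temperature constant.
3. Subtract the no-target signal and find the time to half of the plateau fluorescence for the positives. Confirm that your chosen guide is reproducibly quick.
4. Choose a read time at which carriers are clearly separated from wild type, and set the calling threshold above the scatter of the negatives.
5. Put a positive, a wild type and a PCR blank on every plate. The blank will reveal carryover of amplified product.

You do not need to redesign the seed, search the genome for decoys or add background DNA to the validation. Reopen the choice only if you later drop the amplification and test total plant DNA directly.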